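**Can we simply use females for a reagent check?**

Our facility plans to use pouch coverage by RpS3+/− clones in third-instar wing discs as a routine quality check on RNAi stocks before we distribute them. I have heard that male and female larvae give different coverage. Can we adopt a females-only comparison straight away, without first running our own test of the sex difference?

**Best answer**

Yes. Minute cells cover less of the male pouch, and comparing within one sex is the sensible default for these clones. The leading explanation is slower growth relative to wild-type cells in males, but your choice does not depend on it. With mixed larvae, an inactive stock could appear to rescue just by supplying more females.

Batches will still differ, and a stock that only reduces apoptosis can escape a coverage test, so score border death as well. Adopt females throughout, include female controls in every heat shock, and state that the results apply to females.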